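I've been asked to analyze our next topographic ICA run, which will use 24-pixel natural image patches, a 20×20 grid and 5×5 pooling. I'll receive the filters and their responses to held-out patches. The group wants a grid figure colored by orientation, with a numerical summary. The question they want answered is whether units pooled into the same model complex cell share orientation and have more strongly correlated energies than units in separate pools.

An orientation-colored grid makes me pause, because this model's domains disappear when its units are redrawn at their receptive-field centers. That matters when someone offers the grid as evidence of a V1-like map. For such a claim I would plot visual space first, remembering that scrambling alone can't reject a model while V1's own appearance in that plot remains unsettled.

But this job asks about units that feed the same pool. Pool membership is defined by grid position, so the grid is exactly the right coordinate system. Wherever two units look in the image, they either share a 5×5 neighborhood or they don't.

I'll get orientations from Gabor fits, leave badly fitted units uncolored, and use a cyclic scale modulo 180°. Then I'll square each unit's held-out responses and correlate those energies for every pair. I'll summarize energy correlation and orientation difference against grid distance, respecting any wraparound at the edges, and compare pairs that share a pool with pairs that don't. I'm going ahead with the ordinary grid analysis.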